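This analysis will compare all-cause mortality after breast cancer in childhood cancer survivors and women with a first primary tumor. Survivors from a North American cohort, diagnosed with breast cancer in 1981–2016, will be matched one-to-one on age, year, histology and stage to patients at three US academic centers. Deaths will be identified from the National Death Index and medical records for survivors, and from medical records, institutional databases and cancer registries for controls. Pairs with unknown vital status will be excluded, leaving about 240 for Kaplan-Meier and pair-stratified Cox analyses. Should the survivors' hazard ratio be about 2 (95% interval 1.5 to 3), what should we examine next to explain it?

My first thought is whether the comparison could manufacture a doubling. Survivors' deaths are traced through the National Death Index, while controls' deaths depend on hospitals and registries, so some control deaths could be missed. To turn a true ratio of 1 into 2, though, roughly half would have to be missed while those women were still counted as alive. Cancer registries routinely link to death records, so that seems unlikely. Missing a tenth would mean a true ratio of about 1.8. Excluding pairs with unknown status could add some bias, but it would have to be extensive and strongly related to outcome to explain the result.

I also wonder whether academic-center patients do unusually well. They may, but matching on age, year, histology and stage removes much of the difference in case mix, and I would not expect the remaining advantage to halve mortality. It could modestly inflate the estimate, and linking controls to the National Death Index would at least settle the tracing question.

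That leaves me with a probably real excess, but all-cause mortality does not tell me that the breast cancers are more lethal. Many of these survivors will have had chest radiation or anthracyclines, which bring risks of heart disease, lung disease and further malignancies. Women of the same age with a first cancer have little competing mortality, so these late effects could account for much of the gap.

I would therefore examine cause of death next, coded the same way in both groups and divided into breast cancer, other cancers, cardiovascular disease, pulmonary disease and other causes. I would estimate cause-specific hazards and cumulative incidence with competing risks. I expect a large excess of non-breast-cancer deaths and a smaller excess from breast cancer itself. I would then relate the former to childhood treatment, and the latter to receptor status and limits on further radiotherapy or anthracyclines.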